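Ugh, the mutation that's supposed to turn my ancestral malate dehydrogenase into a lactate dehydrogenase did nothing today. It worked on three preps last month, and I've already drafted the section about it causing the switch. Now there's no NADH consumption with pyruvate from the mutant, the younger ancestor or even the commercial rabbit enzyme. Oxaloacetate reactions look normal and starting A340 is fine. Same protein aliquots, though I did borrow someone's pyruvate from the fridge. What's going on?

The borrowed pyruvate is almost certainly the problem. The rabbit enzyme failed too, while the oxaloacetate reactions clear your NADH, buffer and instrument. The stock is probably degraded, too dilute or mislabelled.

- Make fresh 100 mM sodium pyruvate from powder and test the rabbit enzyme at 1 mM, with about 0.15 mM NADH near pH 7.4.
- Spike fresh pyruvate into a failed reaction. If A340 falls, the borrowed stock lacked usable substrate. If only the clean reaction works, suspect an inhibitor or acid, since unneutralized pyruvic acid can overwhelm your buffer.
- If neither works, try another bottle and fresh rabbit enzyme.

Once the control works, rerun both ancestral proteins at last month's concentrations and freeze your own single-use pyruvate aliquots. Today's result gives you no reason to change the draft.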